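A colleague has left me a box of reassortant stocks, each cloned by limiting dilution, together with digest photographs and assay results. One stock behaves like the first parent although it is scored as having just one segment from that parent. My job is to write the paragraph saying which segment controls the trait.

A quick write-up would treat that stock as one exact genotype, which the gels cannot establish. Dilution can leave several founders, and digests can miss both a substantial second population and new mutations. I will sequence all segments of the assayed passage beside our parental stocks, checking raw traces for paired alleles and new changes. Then I will pick fresh plaques, and genotype and assay several subclones. Since siblings share mutations, I also need independent and reciprocal reassortants. My paragraph stays provisional until the trait tracks the segment through verified clones.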